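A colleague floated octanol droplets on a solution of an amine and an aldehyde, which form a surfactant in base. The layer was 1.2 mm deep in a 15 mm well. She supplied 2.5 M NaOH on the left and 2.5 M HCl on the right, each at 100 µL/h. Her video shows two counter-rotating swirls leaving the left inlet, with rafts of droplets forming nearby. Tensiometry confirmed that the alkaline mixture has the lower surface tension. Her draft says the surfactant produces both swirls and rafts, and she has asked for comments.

Repeat the run once without the amine and once without the aldehyde, keeping the depth and both feeds, before claiming either effect. Score rafts and swirls independently, using velocity maps averaged over about two minutes for the swirls.

Flow away from the base is insufficient evidence, since acid and base this concentrated can generate paired vortices with no surfactant forming. Their densities differ by about 60 kg/m³. The buoyant speed, Δρgh³/(48μL), with depth h, width L and viscosity μ, exceeds 1 mm/s before dilution. Tensiometry on separate solutions gives only an upper bound on the tension difference in the well. Nor does direction exclude buoyancy in a round well receiving two dense liquids.

If swirls survive both omissions and rafts vanish, the draft should credit the surfactant with clustering and say that circulation does not require it. Any change in speed may still reveal a surfactant contribution. Buoyancy would remain a hypothesis, as reaction heat and salt gradients are also present. Test it by equalising feed and bath densities, which should weaken buoyant swirls.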